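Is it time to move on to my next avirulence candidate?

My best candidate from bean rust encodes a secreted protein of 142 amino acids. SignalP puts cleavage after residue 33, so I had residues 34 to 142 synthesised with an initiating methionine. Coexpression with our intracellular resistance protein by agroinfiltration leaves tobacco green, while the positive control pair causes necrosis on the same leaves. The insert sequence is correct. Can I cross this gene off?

Keep it for now, because you have tested only one boundary. Predictions beyond about 30 residues deserve suspicion, and restoring just four residues can turn an inactive effector into a strongly recognised one, perhaps by preserving its stability or binding surface.

Get the whole spliced coding sequence and check the site with a second predictor. In your existing vector, make proteins beginning at residues 1, 21, 26 and 30, plus any alternative predicted start, to compare with your current clone. For a deletion of k residues, amplify from nucleotide 3k + 1 through the stop and add a start codon. Include the truncations even though full length may work, because certain effectors respond only without their signal peptide.

Test each with and without the resistance gene, keeping your positive control. Repeatable necrosis requiring that gene supports recognition even if other versions stay green, but it does not locate natural cleavage. Retest negatives in resistant and susceptible beans if you can. This advice rests on few effectors, so only the comparison will tell you whether it explains your result.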